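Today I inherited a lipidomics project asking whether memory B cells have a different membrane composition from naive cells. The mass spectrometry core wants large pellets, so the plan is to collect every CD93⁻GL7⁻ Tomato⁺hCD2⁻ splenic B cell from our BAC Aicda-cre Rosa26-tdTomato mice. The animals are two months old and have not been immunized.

What stands out is such a sensitive reporter in young, unimmunized animals. Cells labeled during development stay labeled after losing CD93, so my pellets could be mostly naive. Labs disagree on the extent, so I will check ours by dividing the labeled fraction of transitional T2 cells by that of mature non-germinal-center cells. With stable labeling and equal survival, a ratio near one implicates development. I will also require an IgM⁻IgD⁻ phenotype as independent evidence of memory, accept losing unswitched memory, and pool spleens to get enough material.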